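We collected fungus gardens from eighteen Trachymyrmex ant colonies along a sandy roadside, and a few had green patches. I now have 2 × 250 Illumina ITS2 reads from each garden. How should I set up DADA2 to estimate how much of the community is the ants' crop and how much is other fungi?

Quality-trim each read before DADA2 filters it. After removing primers and read-through, apply Trimmomatic's SLIDINGWINDOW:5:20 in paired mode to all gardens. Filter complete pairs with truncLen=0 and maxEE=c(2,2), then learn errors, denoise and merge.

Your green patches could be Trichoderma, whose forward reads can deteriorate sharply halfway through. Left whole, they fail filtering or merging, so an overrun garden can appear free of it. Cutting the tails rescues them.

These settings are not proven best, so compare genus counts with an untrimmed run and check that long amplicons still merge.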